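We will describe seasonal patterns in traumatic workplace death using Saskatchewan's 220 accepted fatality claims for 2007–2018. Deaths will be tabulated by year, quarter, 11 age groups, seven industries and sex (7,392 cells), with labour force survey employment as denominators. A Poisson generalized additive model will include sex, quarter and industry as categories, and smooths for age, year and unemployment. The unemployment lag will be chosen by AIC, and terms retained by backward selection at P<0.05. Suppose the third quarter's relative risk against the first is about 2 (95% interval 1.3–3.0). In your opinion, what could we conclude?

With 220 deaths in 7,392 cells, the mean count is about 0.03, so nearly every cell holds zero or one. Could overdispersion still make the Poisson interval too narrow? The likeliest source is an incident that kills several workers at once. However, the interval implies a standard error of roughly 0.21 on the log scale, against an effect of 0.69, so the variance would have to be about 2.7 times the Poisson value for the interval to reach 1. That is comparable to deaths routinely occurring in twos and threes, whereas most fatal workplace incidents kill one person. Modest extra variation would leave the finding intact.

You could conclude that the rate of accepted traumatic fatality claims per worker was about twice as high in July–September as in January–March, adjusted for the retained covariates, with the data compatible with anything from a 30% increase to a tripling. The denominators already allow for the larger summer workforce. Longer hours and more hazardous seasonal tasks are reasonable explanations to investigate, and summer is a sensible focus for prevention.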